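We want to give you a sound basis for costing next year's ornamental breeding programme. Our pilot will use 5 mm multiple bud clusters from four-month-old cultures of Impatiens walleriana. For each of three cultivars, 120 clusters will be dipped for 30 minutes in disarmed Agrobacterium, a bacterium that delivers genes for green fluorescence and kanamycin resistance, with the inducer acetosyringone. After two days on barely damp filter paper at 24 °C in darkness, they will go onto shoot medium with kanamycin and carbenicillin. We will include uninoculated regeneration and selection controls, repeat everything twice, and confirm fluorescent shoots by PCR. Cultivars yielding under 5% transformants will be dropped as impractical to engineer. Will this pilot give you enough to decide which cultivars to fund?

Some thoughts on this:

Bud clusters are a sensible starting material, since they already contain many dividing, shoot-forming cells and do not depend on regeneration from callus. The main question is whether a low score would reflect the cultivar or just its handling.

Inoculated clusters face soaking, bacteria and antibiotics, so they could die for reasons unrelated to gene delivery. The dip is ordinary, though, and barely damp paper followed by carbenicillin should keep the bacteria in check. Healthy clusters could also score poorly if too few cells received the genes, and without a cultivar known to transform under these conditions, you would have no warning of that.

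Whether delivery is adequate cannot be worked out on paper. What has been found experimentally with this material is that a standard two-day co-culture yields almost nothing, and useful transformation takes about six or seven days. That finding has a narrow base and no established explanation, and it does not carry over to plants in general. Nearly dry paper can control overgrowth for up to ten days, so the longer wait is feasible.

No, I could not safely drop a cultivar on this pilot. Leave the clusters on the paper for six days before selection, and judge them on rooted, uniformly fluorescent, PCR-positive plants, counting one per starting cluster. Include a few two-day plates to verify the benefit, which I consider likely but not certain for your cultivars.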